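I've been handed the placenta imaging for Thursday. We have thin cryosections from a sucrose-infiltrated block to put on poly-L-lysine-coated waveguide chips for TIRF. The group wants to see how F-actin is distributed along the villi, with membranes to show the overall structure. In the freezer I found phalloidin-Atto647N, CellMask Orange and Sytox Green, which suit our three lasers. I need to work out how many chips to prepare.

I'll need two per comparison, carrying neighboring sections. If phalloidin and CellMask share a section, I can expect bright deposits on the waveguide that I might mistake for actin. Ordering Atto565 would solve nothing, since the pairing affects it too. So one chip gets phalloidin, the other gets CellMask, and they never share liquid. Sytox on both will let me match villi, though fine colocalization is out. CellMask also coats the chip, so I'll bleach through the waveguide until the background settles before recording membranes.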